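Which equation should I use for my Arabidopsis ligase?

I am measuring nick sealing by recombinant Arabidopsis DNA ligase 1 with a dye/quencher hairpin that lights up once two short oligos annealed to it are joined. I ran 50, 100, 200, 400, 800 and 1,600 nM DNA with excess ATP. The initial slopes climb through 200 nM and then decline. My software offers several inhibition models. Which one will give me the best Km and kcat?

Your decline starts at a few hundred nanomolar beacon, where fluorescence can lag behind ligation and mimic inhibition. Evidence for a ceiling near 300 nM is thin, so look for lags in your own traces. Rerun eight concentrations across roughly 10–225 nM and fit plain Michaelis–Menten, even if you reach only twice Km. Before choosing any inhibition model, ligate end-labelled, quencher-free substrate across your original range, stop early and run a urea gel. Consider a Ki only if the amount of product (fraction ligated × substrate concentration) falls there too.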